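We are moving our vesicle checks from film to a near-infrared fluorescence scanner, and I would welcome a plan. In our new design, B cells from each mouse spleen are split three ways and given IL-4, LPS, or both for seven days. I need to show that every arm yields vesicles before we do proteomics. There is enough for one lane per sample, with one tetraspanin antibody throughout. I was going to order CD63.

The tetraspanins you can detect in mouse B-cell vesicles change with the stimulus, and that biology carries over to a new scanner. CD9 is dependable in all three of your arms. CD81 is strong in the two containing LPS but unreliable with IL-4 alone. CD63 is unreliable with IL-4, weak with LPS and strong only with both. Using it could make two arms look like failed isolations, so order anti-mouse CD9 instead.

1. Harvest all arms alike, together with medium that has never held cells. Spin for 5 minutes at 250 × g, 15 minutes at 2,000 × g and 30 minutes at 10,000 × g, then pellet the cleared supernatant for 70 minutes at 118,000 × g.
2. Pilot the CD9 antibody on each arm using the new scanner. Include a dilution series if you expect to load less than 10 µg. The medium sample will reveal any CD9 from serum.
3. Electrophorese roughly 10 µg per sample in non-reducing SDS buffer, with lysate and the medium sample on each gel. Transfer to a low-fluorescence membrane, record a Ponceau image and wash the stain out thoroughly.
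4. Split the membrane around 50 kDa. Detect CD9 at 22–27 kDa on the lower strip and calnexin near 90 kDa on the upper one.
5. Approve samples with distinct CD9 over the medium signal and no visible calnexin, as long as the lysate is calnexin-positive. Where CD9 is absent, verify detection with a known positive before excluding the sample.

Do not drop an IL-4 sample for lacking CD81 or CD63, although a sensitive scanner might pick up traces. The evidence for this pattern is thin, and the CD63 signal after activation may be overstated because it comes from mice carrying a CD63 reporter. You can check it by probing spare pilot material for all three proteins.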